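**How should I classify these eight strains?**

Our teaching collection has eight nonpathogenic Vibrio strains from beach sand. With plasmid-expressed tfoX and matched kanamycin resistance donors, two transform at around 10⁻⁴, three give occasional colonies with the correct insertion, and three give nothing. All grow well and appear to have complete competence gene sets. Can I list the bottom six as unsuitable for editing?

**Best answer:** Those occasional correct insertions stand out, because they show working machinery that may be underexpressed. TfoX needs a second regulator, QstR, to activate comEA, comEC and comM, and gene presence does not establish expression.

Before classifying anything, run replicates of each strain with empty vector, tfoX and an inducible tfoX-qstR operon. Hold donor mass constant and compare log frequencies of resistant colonies per viable cell. Your middle three could rise by two orders of magnitude, though such rescue is sparsely documented. Expect little change in the top two, and don't count on rescuing the negatives.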